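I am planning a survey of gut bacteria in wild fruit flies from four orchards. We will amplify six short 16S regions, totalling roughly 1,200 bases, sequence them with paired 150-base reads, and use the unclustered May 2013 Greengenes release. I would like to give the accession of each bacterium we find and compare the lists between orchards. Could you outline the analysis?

A list of best-hit accessions would present many ties as identifications. Six regions greatly reduce ambiguity in fly gut samples, but with this database and coverage, expect only about 40% of entries to be unique. The likely reason is that many entries differ only outside the bases read.

Start by getting the figure for your own primers, which takes only computation. Expand entries with up to three ambiguous bases, discard those with more, and keep distinct sequences. Run in silico PCR with at most two mismatches per primer and retain what your paired reads cover. Group identical entries and count those left alone, adding one region at a time. This shows what each PCR buys you.

For the flies, assign reads by primer, match them to references, and fit abundances across all regions together. Calculate each group's ambiguity as the exponential of Shannon entropy over its candidates.

Compare the orchards by group, print the ambiguity beside each, and give a lone accession only where the group has one member.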